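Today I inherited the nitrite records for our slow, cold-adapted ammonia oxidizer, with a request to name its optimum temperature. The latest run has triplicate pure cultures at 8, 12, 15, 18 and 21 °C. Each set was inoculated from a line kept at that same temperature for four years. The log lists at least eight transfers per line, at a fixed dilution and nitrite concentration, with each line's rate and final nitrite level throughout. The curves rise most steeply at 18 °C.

Can I take the fastest set at face value? That goes wrong when bottles are moved from a common stock to new temperatures. A cold-adapted oxidizer may then make a quick start in warmth it cannot tolerate for long, and lose speed over the following transfers. In that case, it takes at least three passages to judge whether a rate will hold.

These bottles, though, came from lines already living at their test temperatures, with eight or more transfers and no drift in rate or final nitrite. Their rates are already sustained rates, so the ordinary comparison is right, and further passages would add nothing.

For each bottle I will plot ln(nitrite) against time, choose the straight segment and fit its slope. Then I will average the triplicates and plot the means, with their spread, against temperature. Provided the fitted slopes agree with the look of the curves, I will report 18 °C as the optimum among the temperatures tested, noting that its neighbors lie 3 °C away. I can send the answer this afternoon.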